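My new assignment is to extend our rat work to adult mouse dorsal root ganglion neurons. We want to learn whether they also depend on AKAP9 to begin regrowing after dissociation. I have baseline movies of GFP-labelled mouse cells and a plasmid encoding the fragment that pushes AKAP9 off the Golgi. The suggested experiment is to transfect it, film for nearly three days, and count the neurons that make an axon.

I should build the movies around fluorescently marked CRISPR knockout. In rat neurons the fragment undermines long-term survival, and I could mistake dying mouse cells for arrested ones too. I will deliver BFP-marked Cas9 with an AKAP9 or non-targeting guide before plating, then score initiation among viable, initially axonless cells, counting deaths separately. Knockout is quick enough in rat, but I cannot assume that for mouse, so I will stain for AKAP9 at 48 hours and compare survival. The fragment stays in short assays at about 24–36 hours, once I have checked its tolerability.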